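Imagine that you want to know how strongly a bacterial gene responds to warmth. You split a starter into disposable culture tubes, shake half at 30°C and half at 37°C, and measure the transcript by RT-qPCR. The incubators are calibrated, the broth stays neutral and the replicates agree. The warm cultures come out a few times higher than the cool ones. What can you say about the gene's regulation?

Most of us would report that ratio as the temperature response, but doing so assumes that the cool culture was switched off. The tube itself can break that assumption. For vapA in Rhodococcus equi, some plastics raise the 30°C transcript about 70-fold over glass, so a gap of eight PCR cycles closes to two. Your replicates can agree beautifully because they all share the same bias.

So grow your low reference in glass, from the starter onward, and put your warm controls in matching glass. For vapA, you should then see a difference on the order of a hundredfold.

Could you just buy a different plastic? Several polymers do this, and one lot can differ from the next. Take several tubes from each lot and run them beside glass at 30°C, with the same volume and shaking. Accept the lot only if expression agrees within replicate variation, and write down its number.

The evidence is limited, and we don't know the mechanism. For another gene or species, let that comparison tell you whether the vessel matters.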